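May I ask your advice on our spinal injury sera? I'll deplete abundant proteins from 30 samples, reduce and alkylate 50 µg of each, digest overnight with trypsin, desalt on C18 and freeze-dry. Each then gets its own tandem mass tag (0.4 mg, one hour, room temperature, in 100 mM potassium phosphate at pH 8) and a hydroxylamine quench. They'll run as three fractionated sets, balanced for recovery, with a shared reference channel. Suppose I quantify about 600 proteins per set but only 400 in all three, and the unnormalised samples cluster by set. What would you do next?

I first wonder whether the labelling could be at fault, since phosphate is a less usual choice than TEAB or HEPES. It has no amines to compete for the tag, though, and pH 8 is suitable. The C18 step removes Tris or ammonium salts, freeze-drying removes most residual acid, and an 8:1 ratio of tag to peptide is ample. Poor labelling would have to be substantial and differ between sets to explain this pattern, which seems unlikely. A search with TMT as a variable modification would confirm that from the existing data.

Next I ask whether 400 shared proteins out of 600 signals trouble. Each set samples a somewhat different selection of low-abundance peptides, especially in serum, so that overlap is ordinary. Raw reporter intensities also depend on which peptides were selected and where on their elution peaks they were measured, so clustering by set is expected. It would threaten the comparison if recovery were confounded with set, but you have balanced that and included a reference to bridge the runs.

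I would therefore carry on with normalisation, with no rerun. Correct for channel loading within each set, express each protein relative to that set's reference, take log2 values and repeat the PCA. The set clustering should largely disappear. Then test recovery with a moderated linear model that includes set, which also absorbs offsets from noise in the single reference channel, and control the FDR. Use the 400 shared proteins for the main analysis, and treat those found in two sets as a secondary analysis without imputing entire missing sets. I would return to the bench only if a set showed poor labelling or a failed reference, and would confirm leading candidates with a targeted assay.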